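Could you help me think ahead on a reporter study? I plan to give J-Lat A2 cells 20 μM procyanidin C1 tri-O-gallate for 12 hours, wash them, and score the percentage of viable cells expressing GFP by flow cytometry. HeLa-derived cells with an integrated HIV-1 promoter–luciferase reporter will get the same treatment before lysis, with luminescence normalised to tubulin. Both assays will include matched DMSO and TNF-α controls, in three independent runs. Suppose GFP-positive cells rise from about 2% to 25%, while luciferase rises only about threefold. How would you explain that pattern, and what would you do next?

The two numbers measure different things. Flow cytometry counts cells crossing a threshold from a nearly silent baseline, whereas luciferase averages output over a population that usually has appreciable basal transcription. J-Lat A2 also carries an LTR–Tat–IRES–GFP cassette, so a modest stimulus can trigger Tat feedback and switch cells fully on. A HeLa reporter without Tat lacks that amplifier, and also differs in integration site and signalling.

Toxicity deserves consideration, since galloylated polyphenols can stress cells. However, enrichment of existing positives from 2% to 25% would require losing over 90% of the negative cells, which would be obvious, and 12 hours is too short for differential growth to do it. Stress could contribute to genuine induction, but viability gating and tubulin normalisation make a simple cell-loss artefact unlikely.

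The likeliest reading is that the compound activates the HIV-1 promoter in both systems, with Tat feedback and the low baseline magnifying the J-Lat response. Next, express each response relative to its TNF-α control, run a dose response with viable cell counts, and supply Tat to the HeLa reporter. Then test the pathway with NF-κB-site mutants or IKK and MEK inhibitors, and confirm activity in another latency clone and primary CD4 T cells.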